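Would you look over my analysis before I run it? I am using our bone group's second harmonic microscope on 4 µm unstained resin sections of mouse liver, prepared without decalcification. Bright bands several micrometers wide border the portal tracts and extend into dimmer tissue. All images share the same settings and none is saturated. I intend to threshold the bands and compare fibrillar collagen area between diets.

Thresholding treats bright pixels as fibrillar collagen, a reading that can fail at forming surfaces in thin undecalcified bone. There, fibril-poor deep osteoid can outshine mature matrix, possibly because mineral reduces the signal. Your tissue is liver, with no osteoid or mineralization front, so proceed as planned without a mineral map. Subtract background, apply one threshold to every image, and divide the positive area by total tissue area. Treat the capsule and large vessels consistently, then average the fields for each mouse before comparing diets.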